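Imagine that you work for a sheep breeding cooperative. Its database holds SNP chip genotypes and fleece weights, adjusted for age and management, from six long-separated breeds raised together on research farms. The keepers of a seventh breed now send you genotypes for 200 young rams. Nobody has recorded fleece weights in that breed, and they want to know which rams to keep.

Differences between breeds carry information about alleles that also vary within breeds. A fixed breed effect discards that information and usually worsens ranking in an unrecorded breed. Fixed principal components occasionally do far worse, probably through extrapolation. So fit genomic BLUP with just an intercept and random genetic values whose covariance follows marker relationships across all seven breeds. Rank the rams on those values. Experience elsewhere is mixed, so check alternatives by withholding whole breeds and scoring accuracy within each. Random folds conceal the damage because every breed remains in training.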